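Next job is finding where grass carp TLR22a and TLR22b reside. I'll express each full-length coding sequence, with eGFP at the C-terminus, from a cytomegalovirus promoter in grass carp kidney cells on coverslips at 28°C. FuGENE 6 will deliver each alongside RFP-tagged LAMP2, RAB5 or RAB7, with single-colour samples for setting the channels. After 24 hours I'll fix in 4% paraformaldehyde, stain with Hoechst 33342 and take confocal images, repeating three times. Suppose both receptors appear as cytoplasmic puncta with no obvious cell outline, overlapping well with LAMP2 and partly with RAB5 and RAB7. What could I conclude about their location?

One consideration is whether eGFP itself keeps the receptors inside. It adds about 27 kDa to the cytoplasmic end of a roughly 110 kDa protein, and such fusions routinely reach the surface. A folding failure would typically give a reticular pattern and nuclear rim, unlike your puncta. Overexpression could send surplus receptor to lysosomes, but saturated sorting also tends to cause reticulum retention or surface spillover, and you see neither. Trafficking takes roughly a few hours even at 28°C, so 24 hours should be enough to reveal a mainly surface receptor.

A small surface pool is harder to exclude. As a rough estimate, a hundred vesicles 0.5 µm across have 80 µm² of membrane, against 1,000 µm² or more for the cell surface. The same amount of receptor would therefore be at least tenfold more dilute there. That limits any claim of complete absence from the surface, but doesn't undermine the marker overlap.

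You can conclude that both tagged receptors are concentrated intracellularly in these cells, chiefly in LAMP2-positive lysosomal compartments, with some in RAB5-positive early and RAB7-positive late endosomes. LAMP2 and RAB7 share compartments, so "endolysosomal" is the best summary.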